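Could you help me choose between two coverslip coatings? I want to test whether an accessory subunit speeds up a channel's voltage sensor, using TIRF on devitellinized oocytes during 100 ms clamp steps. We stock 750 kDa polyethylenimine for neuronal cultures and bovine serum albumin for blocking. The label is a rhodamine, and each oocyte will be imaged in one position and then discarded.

Most people would worry about tearing the cell when lifting it off a positively charged coating, but you never need to move yours.

Think instead about how little liquid will separate the observed surface from its support. That liquid carries the charging current, and when it is only nanometres deep, it imposes a speed limit on everything driven by voltage. In your comparison, channels with and without the subunit could both end up tracking the slow charging of the oocyte's underside. You might conclude that the subunit does nothing, with the electrodes showing a fast clamp throughout.

Take the polyethylenimine. Unexpectedly for a polycation, it forms a wet, conductive cushion that keeps the membrane off the glass but close enough for TIRF. Albumin is untested for this purpose, and although it reduces adhesion, it offers very little height.

Don't assume that the neuronal recipe will do. Put about 8.6 mg/mL in recording saline on scrupulously clean glass for 30 minutes, flush well with saline, and never let it dry. Then use di-8-ANEPPS, a fast voltage dye, to compare the underside's response with that on bare glass. Trust the subunit comparison only if charging is several times quicker than the faster of your two sensors.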